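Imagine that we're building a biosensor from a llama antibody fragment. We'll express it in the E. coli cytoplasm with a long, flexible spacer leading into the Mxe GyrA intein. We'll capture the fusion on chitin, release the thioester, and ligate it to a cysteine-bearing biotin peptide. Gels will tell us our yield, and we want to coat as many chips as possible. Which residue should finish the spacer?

That flexible spacer is what a specialist spots. In such linkers, the textbook choices, lysine, arginine and glutamine, often let about half the fusion split before you harvest. Glycine, supposedly a bad choice, gives good yields. Now, we know this from one multidomain protein, the surrounding sequence might be the cause, and different labs get different results. So check your antibody. Try several endpoints, put glycine beside the original residue, and see on a gel what survives. Then ligate, and keep whichever gives the most biotinylated, antigen-binding protein per liter.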